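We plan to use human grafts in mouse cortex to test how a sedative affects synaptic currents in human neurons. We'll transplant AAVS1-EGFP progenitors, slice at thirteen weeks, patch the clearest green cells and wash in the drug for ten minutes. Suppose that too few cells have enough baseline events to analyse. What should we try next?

Before changing the grafts, consider that your search would have covered only cells displaying a marker. Genetic labels often reach some subtypes better than others, and an activity concentrated in the missed ones will appear scarce. A fly driver for the peptide sNPF, for example, labels one brain region well while largely skipping clock neurons that contain the peptide, possibly because it lacks some of the gene's regulation.

Your clearest cells could be like that well-labelled region, with the neurons you need sitting unlit beside them. You might then abandon usable grafts, or wait months unnecessarily.

Human progenitors can silence EGFP as they differentiate into neurons, even at the AAVS1 safe harbor, so picking bright cells may favour immature, poorly connected ones. The evidence is slight, and dark neurons aren't yet known to have more input. First stain spare sections for STEM121 and MAP2, choose human neurons with the green channel hidden, and score their native fluorescence. Avoid anti-GFP amplification, which reveals cells you couldn't see while patching. If many are faint or negative, patch dim and dark cells within the graft under infrared optics. Fill each with a red dye, compare baseline event rates with those of bright cells, and include it in the drug analysis only once staining confirms a human neuron.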